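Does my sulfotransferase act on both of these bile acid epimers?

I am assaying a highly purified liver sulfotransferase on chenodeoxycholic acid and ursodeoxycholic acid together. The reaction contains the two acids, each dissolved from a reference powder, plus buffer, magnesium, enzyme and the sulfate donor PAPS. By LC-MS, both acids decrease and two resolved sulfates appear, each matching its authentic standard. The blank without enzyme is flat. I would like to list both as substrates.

A shrinking peak shows that a compound is being removed, but it does not show by which route. That matters when an isomer mixture has been made with an epimerase or other reversible enzymes. Activity can persist after ultrafiltration, allowing an isomer that the test enzyme never touches to disappear by way of one that it does.

Your acids came from reference powders, so no such enzyme was there to be carried into the assay. These epimers do not interconvert on their own in buffer, and their biological interconversion requires dehydrogenases and redox cofactors that your reaction lacks. You also see a distinct, identified product for each. The straightforward interpretation is right, and you can list both.

For the write-up, quantify each acid and sulfate against its own calibration curve, because their ionisation responses can differ. Subtract the remaining acid from the amount in the blank, and check that the corresponding sulfate accounts for the difference. Present both time courses with the starting concentrations, and mention that the two acids were competing in one reaction.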